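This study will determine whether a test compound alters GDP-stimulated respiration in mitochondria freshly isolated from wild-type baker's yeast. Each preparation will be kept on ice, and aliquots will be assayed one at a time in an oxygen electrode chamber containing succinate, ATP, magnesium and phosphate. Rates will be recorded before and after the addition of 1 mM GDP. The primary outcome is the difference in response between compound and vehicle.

The first GDP trace of every preparation will be run untreated and reported separately, and comparisons will begin only after the response has settled. GDP can raise respiration about 2.3-fold in the first aliquot but only about 1.25-fold in later ones, a level that lasts for hours. Counting that trace among three controls would make an inactive compound seem to inhibit by nearly 60%. Counterbalancing cannot remove this bias within a preparation, because only one group receives the first trace.

Response is defined as the rate after GDP minus the same trace's baseline, and time since isolation will be logged throughout. Beginning 15–30 minutes after the first trace, vehicle runs will be repeated until two consecutive responses agree within the assay's established repeatability. Compound and vehicle will then be interleaved in balanced order, with replication based on the scatter at this plateau. Only those interleaved traces will enter the comparison. A closing vehicle run will test stability. Because the evidence comes from one laboratory and one strain, the plateau will be verified in every preparation.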